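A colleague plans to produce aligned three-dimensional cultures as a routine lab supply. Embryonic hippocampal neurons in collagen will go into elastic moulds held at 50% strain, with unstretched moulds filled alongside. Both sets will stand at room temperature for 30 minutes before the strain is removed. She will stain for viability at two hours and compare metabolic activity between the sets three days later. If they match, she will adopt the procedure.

The main change needed is an earlier release. With this strain and this wait, few of the neurons will be alive on day 3, even though most will pass the two-hour stain. The fibrils will also buckle.

Her later comparison may not reveal the loss. The cells might be injured when a set gel recoils, or they might suffer from standing without medium, and the cause has not been settled. If the wait is responsible, both sets could decline together and appear to match.

She should remove the strain at about five minutes, while the collagen is partly liquid, then give it 30 minutes at 37 °C and add medium. This preserves the neurons and orients both fibrils and neurites. Because collagen varies in setting speed, she should confirm with labelled collagen that short fibrils are present before release and unbuckled after setting.

I recommend casting on this shorter schedule and basing adoption on day 3 live/dead and metabolic readings, with an unstretched control that waits just five minutes.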